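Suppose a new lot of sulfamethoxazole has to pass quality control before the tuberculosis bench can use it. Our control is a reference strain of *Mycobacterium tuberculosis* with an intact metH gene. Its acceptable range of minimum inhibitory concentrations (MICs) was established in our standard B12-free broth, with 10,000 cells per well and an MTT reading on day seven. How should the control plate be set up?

1. Use the standard broth with nothing extra added. The acceptance range was established in that medium, so a result from any other cannot be judged against it.

2. Check that you have the designated control strain. In *M. tuberculosis* with defective MetH, the B12-dependent methionine synthase, vitamin B12 sharply increases sulfamethoxazole susceptibility, and plain broth can conceal activity that appears in macrophages. Research on strains with defective or unknown MetH therefore calls for MICs without B12, with B12, and with B12 plus methionine, beside an intact strain. This control has intact MetH and is only checking a drug lot, so one medium is enough.

3. Prepare twofold dilutions extending beyond both ends of the range, so that a failing lot is recognizable. Include drug-free wells to verify growth.

4. Add 10,000 cells per well, incubate at 37°C, and read with MTT on day seven, matching the original conditions.

5. Release the lot if the drug-free wells grow and the MIC is within range. Otherwise, hold it and repeat the test.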